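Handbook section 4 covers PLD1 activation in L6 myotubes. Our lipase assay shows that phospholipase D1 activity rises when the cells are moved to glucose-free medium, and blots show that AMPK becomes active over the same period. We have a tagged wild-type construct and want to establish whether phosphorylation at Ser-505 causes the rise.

Use the glutamine mutant, S505Q.

1. Build it in place of S505A. Both prevent phosphorylation, but alanine reportedly abolishes basal lipase activity, and a dead enzyme cannot respond to anything. Glutamine preserves that activity.
2. Confirm this in fed myotubes, because the evidence is limited. At matched expression, (mutant − empty vector)/(wild type − empty vector) should be near one. The subtraction removes endogenous activity.
3. Only then withdraw glucose, since a lost response is now interpretable.
4. For untested serines, build both substitutions and choose by measured basal activity, because side-chain resemblance cannot guarantee function.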